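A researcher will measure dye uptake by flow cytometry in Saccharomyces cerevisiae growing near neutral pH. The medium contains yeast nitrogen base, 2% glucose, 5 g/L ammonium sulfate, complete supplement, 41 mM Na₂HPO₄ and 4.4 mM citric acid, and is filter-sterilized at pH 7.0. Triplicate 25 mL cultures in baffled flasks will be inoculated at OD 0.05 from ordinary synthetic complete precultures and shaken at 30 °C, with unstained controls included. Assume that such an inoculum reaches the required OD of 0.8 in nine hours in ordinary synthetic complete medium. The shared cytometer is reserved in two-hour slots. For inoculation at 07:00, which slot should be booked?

Going from OD 0.05 to 0.8 takes four doublings, so nine hours implies 2.25 hours per doubling and a harvest at 16:00. That figure belongs to ordinary synthetic complete medium, which starts acidic and becomes more so. It transfers only if the buffer leaves growth unchanged.

The phosphate brings 82 mM sodium with it. This is a mild osmotic load, and although sodium is less well tolerated at neutral pH, it should not set the schedule alone. Phosphate can also precipitate calcium and magnesium, but citrate helps keep them dissolved, and magnesium is supplied in considerable excess. Ammonium releases some free ammonia at pH 7, yet this is under one percent of the total and probably secondary.

The larger effect comes from holding the cells near neutrality. Yeast imports amino acids and many other nutrients using an inward proton gradient, which nearly vanishes when the outside pH matches the cytosol. Iron and copper also become harder to acquire, while 4.4 mM citrate competes for trace metals present at only micromolar levels or less. The cells cannot quickly acidify their way out, because this much buffer will absorb most of the acid made at such low densities. Coming from acidic precultures, they will also need time to adapt.

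Both a lag and slower doubling are therefore likely, though the recipe cannot fix their size. Taking an hour of lag and three hours per doubling as planning assumptions gives thirteen hours, or 20:00. On those assumptions the cultures would be at only about OD 0.3 at 16:00. Doubling every three and a half hours would move the harvest to 22:00.

Book 20:00 to 22:00, provisionally. It is quite likely that 16:00 is too early, but confidence in this particular slot is only modest, since some strains grow much worse at pH 7. Before the measurement day, follow the OD of one flask with the same medium and preculture, and move the reservation to match its curve.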